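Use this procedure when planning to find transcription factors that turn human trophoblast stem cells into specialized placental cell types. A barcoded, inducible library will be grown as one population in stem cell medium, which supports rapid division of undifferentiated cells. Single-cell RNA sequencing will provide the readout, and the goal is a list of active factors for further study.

1. Pilot the timing before adopting a long induction. In mouse embryonic stem cells in serum and LIF, many potent factors act within a day, and some then become scarce as net growth falls and death rises. Differentiation appears to underlie this. To see whether it extends to trophoblast, grow two or three strong lines and one weak line with and without inducer. Record live counts and stem cell and lineage markers at 24 and 72 hours.

2. Harvest mainly at 24 hours if markers have changed by then and strong lines fall behind by 72, because waiting would risk losing strong hits. Otherwise, use a later harvest.

3. Supplement an early harvest with another, for example at 72 hours, since some responses take longer.

4. Score transcriptome distance from matched controls, and give cell counts alongside. Scarcity does not show inactivity.

5. Assess durability separately by withdrawing inducer from individual lines, since an early shift does not establish a lasting fate.

6. Send every early hit that later disappears for individual retesting, and keep it on the candidate list.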